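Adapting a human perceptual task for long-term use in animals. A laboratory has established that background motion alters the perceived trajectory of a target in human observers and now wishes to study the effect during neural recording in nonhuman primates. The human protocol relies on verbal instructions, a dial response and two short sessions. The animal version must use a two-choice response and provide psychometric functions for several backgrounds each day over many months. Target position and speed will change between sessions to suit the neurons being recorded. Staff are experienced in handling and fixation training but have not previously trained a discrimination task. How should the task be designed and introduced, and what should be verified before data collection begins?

The animals should report whether the target moves left or right of a reference direction with a saccade, and the reward boundary should follow each animal's estimated perceptual bias. Rewarding physical direction encourages compensation over months, while rewarding the expected illusion teaches the result. Rewarding ambiguous trials regardless of choice can also shrink the effect, because the remaining errors fall mostly on one side.

After a human pilot of the two-choice version, training typically takes three to six months:

- Begin with large angles and no background, narrowing at 80 to 85% correct.
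- Vary position and speed early, so the rule generalizes.
- Fade in static or incoherent backgrounds and reach unbiased performance.
- Add coherent motion, refitting after each trial a shared decision bias and a perceptual shift per background (zero for neutral). Put each boundary at the shift alone.
- Steady the estimates with priors from the pilot, then from earlier sessions, adjusted for position and speed.

Opposite background directions should be interleaved equally with a neutral baseline. Three backgrounds, seven angles centered on each boundary and 20 repeats require 420 trials.

This reward method is lightly tested and would mistake learned compensation for perception, so first verify that it recovers known biases from simulated learners. Before recording, each animal should show stable thresholds, lapses below about 5%, immediate transfer to new positions and speeds, and opposite shifts for opposite backgrounds that persist undiminished for several weeks.

Another hazard is an animal reporting the background itself, which shows as flattened curves and background-dependent errors at even the largest angles. The remedy is more easy trials with target and background varied independently, temporarily at lower background contrast.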